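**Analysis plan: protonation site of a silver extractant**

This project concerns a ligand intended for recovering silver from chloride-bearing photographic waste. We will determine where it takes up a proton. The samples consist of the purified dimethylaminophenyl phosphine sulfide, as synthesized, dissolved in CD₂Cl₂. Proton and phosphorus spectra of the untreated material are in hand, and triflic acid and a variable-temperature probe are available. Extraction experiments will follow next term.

We will use triflic acid and assign the spectra conventionally. Acid selection would need special care if the samples were phosphine–silver chloride complexes. In those, precipitation of AgCl can drive the metal off and expose phosphorus to protonation, which is the reason for using cold HCl to retain it. Our tubes contain no silver, and the phosphorus lone pair is already committed to sulfur, so that pathway is unavailable.

Acid will be added in quarter-equivalent portions up to one equivalent, with ¹H and ³¹P spectra collected after each addition. The primary evidence for amine protonation will be downfield movement of the N-methyl resonance together with a new N–H signal. We will cool the sample if exchange obscures that signal, and confirm the site by ¹H–¹⁵N HSQC.

A proton-decoupled phosphorus singlet is expected for both forms and will not be treated as evidence of damage. The protonated fraction will come from methyl integrals under slow exchange, or from the averaged shift relative to its two limiting values under fast exchange.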